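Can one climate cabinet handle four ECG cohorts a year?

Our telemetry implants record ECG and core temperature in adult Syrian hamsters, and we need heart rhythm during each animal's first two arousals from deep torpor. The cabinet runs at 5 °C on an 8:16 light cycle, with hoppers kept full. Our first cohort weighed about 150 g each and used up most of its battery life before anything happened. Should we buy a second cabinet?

Full hoppers are probably your bottleneck. Scarcity prompts this species to hibernate, so rationing can shrink a three-month wait to roughly a month.

Obtain approval covering cold plus underfeeding, as animals unable to rewarm may die. Give each singly caged cohort three full weeks in the cabinet with constant water. Use individually adjusted meals of about 8–10 g daily to reach 115–135 g before rationing, because hamsters over 140 g often hibernate poorly. Next, remove cached food but spare the nest. Offer 10 g one day, 5 g the next, then 3 g daily. Torpor should follow about ten days after the first step.

Resist trimming the acclimation for throughput. With only a week of cold, expect perhaps half to stop cycling.

Sample temperature every 90 minutes or faster, and tally entry and unaided arousals separately. Set weight-loss and bout-duration rescue limits, film breathing for five minutes daily during torpor, and treat undetectable breathing as a veterinary emergency.

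Try a small cohort on one food first. The schedule has single-laboratory support and leaves the choice between chow and seeds unresolved.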